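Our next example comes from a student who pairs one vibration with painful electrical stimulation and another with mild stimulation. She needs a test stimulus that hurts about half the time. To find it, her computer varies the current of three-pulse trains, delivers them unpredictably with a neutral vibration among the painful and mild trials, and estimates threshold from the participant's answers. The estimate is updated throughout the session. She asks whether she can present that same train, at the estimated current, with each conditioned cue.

Ask yourselves whether anything changes between finding this threshold and using it. Trouble arises when people set the current themselves with buttons. They control and anticipate those shocks, whereas test shocks are imposed among painful ones. The same current can then hurt so much more that most tests are painful, even after aiming below threshold and removing pulses. Having people set it again does not cure that.

Here, however, the computer chooses the current, the timing is unpredictable, and painful trials already surround the measurement. Her threshold was obtained under the conditions in which she will use it. Lowering the stimulus as a precaution would just push it toward being rarely painful.

So she should go ahead with three pulses at the estimated current, identical for both cues. As in any such experiment, she should follow ratings by block to check for drift. Then, for each person, she takes the proportion of painful tests with the pain-paired cue and subtracts the proportion with the safe cue. That difference is her measure of conditioning.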